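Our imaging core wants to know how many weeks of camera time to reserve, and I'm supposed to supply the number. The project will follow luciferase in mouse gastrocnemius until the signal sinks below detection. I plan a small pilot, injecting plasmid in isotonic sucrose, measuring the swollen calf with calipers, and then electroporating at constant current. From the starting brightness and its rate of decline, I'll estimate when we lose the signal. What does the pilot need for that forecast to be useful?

The forecast depends on starting brightness, and my caliper step would lower it. In mouse calf muscle, sucrose reduces conductance only briefly, and taking a minute before constant-current pulsing roughly halves expression. That is probably because the recovering tissue needs less voltage to carry the current, leaving a weaker field.

If the signal declines exponentially at a given rate, starting half as bright brings it to the detection limit one half-life sooner. I would be building my own handling time into the booking, and the legs would still glow well enough that I'd suspect nothing.

The calipers can wait until after the pulses. I'll load DNA at 2 µg/µL in 10% sucrose and have the stimulator standing ready with five 4 ms square pulses at 50 mA, capped at 120 V. Once the first electrode is through the fascia, I'll give 50 µL, advance 2 mm and fire directly. I'll write that order into both the pilot and the main study, and reserve camera time from the resulting curve.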